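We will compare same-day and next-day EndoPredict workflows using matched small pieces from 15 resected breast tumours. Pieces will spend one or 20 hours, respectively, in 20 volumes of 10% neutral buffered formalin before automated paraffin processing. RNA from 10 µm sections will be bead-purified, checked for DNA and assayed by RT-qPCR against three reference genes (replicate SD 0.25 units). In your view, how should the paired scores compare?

Formalin enters small tissue pieces quickly but crosslinks them slowly. After 20 hours they will be well fixed, whereas after one hour fixation will be partial and the processor's alcohols will finish the job. Alcohol preserves RNA well, and less crosslinking tends to make it easier to recover. EndoPredict uses short amplicons suited to fragmented RNA and expresses eight cancer-related genes relative to three reference genes, so changes in overall recovery largely cancel.

The question is whether one hour could preserve transcripts unevenly enough to move the score. That would require the scoring genes to change consistently relative to the references, for example through degradation in an unfixed core. With small pieces, ample formalin and prompt dehydration, there is little opportunity for this. Raw Cq values may differ between the arms, but targets and references should move together.

The paired scores should therefore agree closely, with no meaningful systematic shift. Taking 0.25 units as the replicate SD of the score, assay noise alone gives paired differences an SD of roughly 0.35, so most should lie within about 0.7 units on the 0 to 15 scale. Real variation between neighbouring pieces will widen that somewhat. Fifteen pairs should estimate the mean difference to roughly ±0.2 units at best. Risk categories should match, apart from an occasional tumour close to the cutoff of 5, which could also change category on a simple repeat.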